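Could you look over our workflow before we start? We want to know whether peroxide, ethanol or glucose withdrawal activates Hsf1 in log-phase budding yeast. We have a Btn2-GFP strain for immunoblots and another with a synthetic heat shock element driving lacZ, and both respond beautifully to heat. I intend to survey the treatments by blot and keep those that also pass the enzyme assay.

Drop the requirement to pass both. Despite their strong heat responses, Btn2-GFP may miss peroxide and lacZ may miss starvation, so your rule could reject two real effects.

Run both strains through all three treatments at several doses and times, dividing each signal by its matched mock. Keep any treatment that reproducibly induces either reporter, and use that reporter for it thereafter. For confirmation, mutate the heat shock elements in the responding promoter and look for lost induction. Findings differ between laboratories, so check the pairings in your own strains.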